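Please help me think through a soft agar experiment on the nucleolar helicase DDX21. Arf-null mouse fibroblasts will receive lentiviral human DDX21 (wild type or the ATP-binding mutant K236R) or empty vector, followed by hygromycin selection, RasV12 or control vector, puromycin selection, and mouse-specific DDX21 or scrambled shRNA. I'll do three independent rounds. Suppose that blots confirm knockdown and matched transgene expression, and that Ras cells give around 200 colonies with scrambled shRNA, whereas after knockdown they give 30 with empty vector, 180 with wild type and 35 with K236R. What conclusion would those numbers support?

The obvious reading is that Ras-driven anchorage-independent growth in these cells needs DDX21 with a working ATP site. Knockdown removes 85% of colonies. Wild type restores nearly 90% of that loss, which argues strongly against an off-target shRNA effect, whereas equally expressed K236R is essentially no better than empty vector.

That reading could be undone if K236R failed simply because it never reached the nucleolus. However, the substitution would have to disrupt targeting independently of its effect on ATP use. It is a conservative change in the Walker A motif of the catalytic core, and it leaves the flanking regions involved in localisation intact. Matched protein levels also make gross misfolding less likely. Any altered distribution caused by a stalled ATPase cycle would itself be a consequence of losing the activity you are testing.

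The straightforward conclusion therefore holds, given consistent results across your three rounds. DDX21 is required for efficient soft agar growth of Ras-transformed Arf-null fibroblasts, human DDX21 can replace the mouse protein, and rescue depends on its ATP-dependent function.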